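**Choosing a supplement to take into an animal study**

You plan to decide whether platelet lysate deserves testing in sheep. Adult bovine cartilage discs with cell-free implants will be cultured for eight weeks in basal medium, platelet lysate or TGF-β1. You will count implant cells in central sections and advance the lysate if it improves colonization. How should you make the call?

**Risk:** High counts can accompany cartilage damage. Untreated discs can have more erosion and more implant cells than TGF-β1-treated discs, so counts alone could misdirect your choice. This varies by laboratory, so check all three arms.

**Action:** Score articular erosion (0, smooth, to 3, surface lost) and implant cells in every section, blinded, against fresh tissue. See whether they rise together across animals within each arm, and report both without adjustment. If surfaces are equally intact, decide on counts. Otherwise, weigh colonization and surface condition together before committing to sheep.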